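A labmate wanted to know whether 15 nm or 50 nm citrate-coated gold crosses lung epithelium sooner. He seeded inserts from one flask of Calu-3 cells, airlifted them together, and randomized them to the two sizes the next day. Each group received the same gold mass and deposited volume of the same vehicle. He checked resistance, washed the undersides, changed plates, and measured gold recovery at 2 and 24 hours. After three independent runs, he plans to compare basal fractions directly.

His analysis is appropriate. Early translocation becomes hard to interpret when the groups carry different depths of surface liquid, as separate cell lines can after a day in air. Equal deposits then produce unequal concentrations and path lengths, and a lag in the wetter culture may be wrongly assigned to its cells.

Here both groups came from one flask, were airlifted together and were allocated at random. They also received equal liquid from the nebulizer. Nothing gives either size a systematically deeper starting layer, so he has no need to sacrifice extra inserts to measure it. If the larger particles diffuse more slowly through that shared layer, this is part of the size effect he asked about.

He should divide basal gold by deposited gold for every intact insert, confirm similar recovery for both sizes, and compare them at each timepoint with run as a blocking factor. The report should give the difference and its uncertainty, and state that doses were matched by mass. The conclusion will apply to this line at this dose.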